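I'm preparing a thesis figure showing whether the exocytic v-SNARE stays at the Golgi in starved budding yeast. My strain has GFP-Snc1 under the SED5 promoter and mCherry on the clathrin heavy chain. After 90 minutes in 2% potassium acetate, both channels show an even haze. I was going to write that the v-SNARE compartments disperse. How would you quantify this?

The usual approach is to count Snc1 and clathrin puncta, but both can vanish while the compartment persists. Acetate starvation leaves weakly expressed Snc1 diffuse in nearly all cells and releases clathrin from the Golgi. Repeat the experiment with GFP-Snc2, expressed from the SED5 promoter at its own locus, because this paralog keeps labeling the remodeled trans-Golgi network brightly. Replace clathrin with an integral membrane marker, such as Drs2-3xmCherry. Score cells with foci in each color, then check that the foci coincide in your strain before writing your conclusion.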